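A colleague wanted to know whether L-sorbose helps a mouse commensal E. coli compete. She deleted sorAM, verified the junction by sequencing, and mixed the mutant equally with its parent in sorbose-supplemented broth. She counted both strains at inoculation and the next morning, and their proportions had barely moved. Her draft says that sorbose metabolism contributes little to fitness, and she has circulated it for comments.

The draft needs evidence that the mutant stopped using sorbose. Sequencing establishes only that the genes are gone. Cells without sorAM can still consume the sugar, probably through other phosphotransferase systems, so both competitors may have benefited.

How often this happens across strains is unknown. Test washed cells on sorbose alone for 72 hours, with parent and no-carbon controls. Also divide each strain's broth growth curve area with sorbose by its area without. Growth on sorbose alone, or a mutant ratio above one beyond replicate noise, points to residual use. If both tests exclude it, keep the mutant.

Otherwise, delete sorE in frame, removing the pathway's own reductase, and repeat both tests. Check glucose growth and complementation too. A ratio below one now reveals sorbose sensitivity, which would exaggerate the parent's advantage. In that event, seek a concentration that aids the parent without inhibiting the mutant.

Repeat the competition with and without sugar, and describe the effect as partly sensitivity if any inhibition remains.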